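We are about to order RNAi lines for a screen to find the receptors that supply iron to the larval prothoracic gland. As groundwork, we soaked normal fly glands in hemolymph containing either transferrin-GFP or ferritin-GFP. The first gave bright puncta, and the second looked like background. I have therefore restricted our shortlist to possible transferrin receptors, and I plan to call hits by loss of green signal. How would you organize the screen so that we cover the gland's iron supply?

Hold the order until you know whether ferritin belongs on the shortlist, because your images cannot exclude it. Label per iron atom equals tags per carrier divided by its iron load. That is around one for fly transferrin and perhaps one thousandth for ferritin. The tag could also prevent docking. Which effect matters is unsettled, but either could hide an entire supply route from your screen.

1. Build the assay around recovery from iron starvation. Gland-specific AGBE knockdown leaves trafficking intact but causes red fluorescence under ultraviolet light and high Alas expression. Usable iron lowers both, a response that normal glands cannot show.
2. Keep these brain-ring gland complexes in Schneider's medium with hemolymph from iron-fed or chelator-fed donors. Begin with one to two days, adjusting the time using a fat body co-culture as your positive control. Finish before day four, when morphology changes.
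3. Compare fluorescence and Alas qPCR with medium-only cultures, and require a drop in both.
4. Repeat with ferric ammonium citrate and with transferrin-1 knockdown hemolymph, checking that the knockdown donors' fat bodies have lost their rescuing activity. Evi5-deficient recipients should resist rescue because their trafficking is faulty.
5. Restore ferritin receptor candidates if recovery depends on donor iron, survives the loss of transferrin, and cannot be copied by free iron.
6. Seek confirmation by injecting iron-starved second instars. Intact, loaded horse spleen ferritin should relieve developmental delay better than heat-denatured ferritin, empty ferritin, free iron or buffer.
7. Screen candidates in the AGBE background for loss of rescue, testing transferrin-depleted hemolymph and fat body separately. Keep transferrin-GFP as a secondary assay, since a gland with a trafficking defect can be very bright and still lack iron.

Rescue is indirect evidence and leaves room for other carriers, while injections may work through other organs. Each hit will need binding and uptake tests before you call it a receptor in healthy glands.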